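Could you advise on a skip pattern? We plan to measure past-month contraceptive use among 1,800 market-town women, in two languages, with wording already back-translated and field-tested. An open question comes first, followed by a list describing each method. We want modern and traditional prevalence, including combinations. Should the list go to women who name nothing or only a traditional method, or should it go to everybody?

Translation is where most people would expect trouble, but your field-testing has dealt with that.

Look instead at the decision to treat a first answer as complete. People asked an open question may offer one thing and stop, leaving out what is occasional, private or too settled to think about. A skip based on that answer ensures that the rest is never heard.

In your survey, a woman who says "condoms" would never be asked about her injection, and one who says "the pill" would never be asked about withdrawal. Both would count as modern users, but you would understate individual methods and concurrent use.

Give the list to everybody, and keep the clinic methods on it. Prompts can bring out a good deal of modern use, with implant and injectable reports doubling in some settings, though the reasons are untested. Findings differ between research groups, so check the size in a pilot at each site.

Save the open and prompted answers in separate fields. At both stages, calculate weighted shares for modern only (M), traditional only (T), both (C) and neither. The modern gain is ΔM + ΔC. The traditional gain is ΔT if women are classed by their most effective method, and then you should expect modern methods to gain more. It is ΔT + ΔC if all use counts, and then either may lead. Report both, and confirm that nonuse falls by ΔM + ΔT + ΔC.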